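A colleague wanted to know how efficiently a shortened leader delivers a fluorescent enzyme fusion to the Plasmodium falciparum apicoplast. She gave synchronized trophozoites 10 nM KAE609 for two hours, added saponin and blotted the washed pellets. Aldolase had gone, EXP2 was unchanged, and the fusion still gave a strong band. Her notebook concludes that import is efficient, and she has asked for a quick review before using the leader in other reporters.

Repeat the extraction at 1 µM KAE609 before crediting the leader. Ten nanomolar comfortably inhibits growth, but that says little about emptying the cytosol. Some cytosolic enzymes stay partly behind even at 100 nM, when aldolase has left entirely, so fusion that was never imported could account for her band.

She should expose 30–34 h trophozoites in normal-sodium medium to vehicle, 100 nM and 1 µM for 2 h. Next she should add saponin directly to 0.05%, using a lot that frees aldolase only after drug treatment, wash twice in PBS and blot equal parasite equivalents. Dividing fusion/EXP2 at 1 µM by fusion/EXP2 in vehicle gives the retained fraction. Any lingering aldolase calls for a check of stage and saponin first.

The dose rests on evidence from just one enzyme, so she should require complete release of a leaderless fusion and add doses if retention is still dropping. Apicoplast signal can survive 1 µM, and imaging the extracted cells with a luminal marker will show whether the remainder is really there.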